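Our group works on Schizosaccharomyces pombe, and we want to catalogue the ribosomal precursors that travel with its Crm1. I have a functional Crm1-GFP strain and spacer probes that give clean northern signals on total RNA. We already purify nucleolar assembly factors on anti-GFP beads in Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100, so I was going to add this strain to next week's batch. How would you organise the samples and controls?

Give Crm1 a second binding condition. In budding yeast, a buffer like yours can lose all of its pre-ribosome associations while performing well for assembly factors. A phosphate formulation developed for exportins recovers 35S, 27S and 20S there without added Ran. That rests on limited qualitative evidence and may not transfer to fission yeast, so run the two side by side.

1. Make the exportin buffer from 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and protease inhibitors. Use it complete, because it is not known which difference matters.
2. Chill growing tagged and untagged cells for five minutes with 0.1 mg/ml cycloheximide.
3. Disrupt them in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide, and clear the lysates.
4. Take two 250 µl portions of each, with 15 A260 units per portion. To one, add 500 µl exportin buffer and NP-40 Alternative to 0.2% final. Dilute the other equally in your usual buffer, with Triton at 0.2% final. Include RNase inhibitor in both.
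5. Incubate with 25 µl anti-GFP beads for two hours at 4°C. Wash four times in the matching buffer with its detergent at 0.2%.
6. Blot one fifth of the beads for GFP, and probe RNA from the remainder.

Look first for the RNAs of pre-40S and pre-60S particles, the established cargoes. A condition that yields bait without them cannot exclude any precursor from your catalogue. Also run a 90S bait such as Pwp2 in the exportin buffer, where it should select only early precursors.

Keep magnesium for your assembly factors and any gradients. EDTA permits coprecipitation, but that does not show that the particles stay intact.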